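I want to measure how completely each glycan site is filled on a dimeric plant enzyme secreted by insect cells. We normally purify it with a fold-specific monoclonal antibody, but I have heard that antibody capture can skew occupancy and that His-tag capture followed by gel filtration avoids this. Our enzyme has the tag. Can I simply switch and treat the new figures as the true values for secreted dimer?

You can treat them as a sensible estimate, but I wouldn't promise that they are closer to the truth.

The concern with using an antibody alone comes from BG505 Env trimer. Purified with PGT145, it has over 20% greater occupancy at a few positions than it does after tag capture and gel filtration, and some of those positions are far from where the antibody binds. Enrichment of well-glycosylated molecules by the antibody is the favored interpretation. However, underglycosylated smaller species might instead be leaking into the tag route's trimer peak and pulling its numbers down. Your enzyme, antibody and cells could show a different gap or none.

Take one batch of medium and purify half each way. Keep the gel filtration after the nickel step, because the tag will also bring down free monomer, and collect the dimer peak. Process both samples identically and compare each site, since averaging buries isolated differences.

If the results match within assay error, use whichever purification is easier. If they differ again in a second batch, publish both sets with the purification stated beside each.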